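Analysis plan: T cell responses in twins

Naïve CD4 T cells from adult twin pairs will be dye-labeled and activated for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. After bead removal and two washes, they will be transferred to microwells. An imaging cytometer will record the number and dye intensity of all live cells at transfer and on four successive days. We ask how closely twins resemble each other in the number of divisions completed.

The natural first choice would be to equalize IL-2 exposure with blocking antibodies and no added cytokine. That would deplete the wells of live cells before the plateau could be estimated reliably, whichever instrument counted them.

Our primary condition will therefore combine recombinant IL-2 (31.6 U/mL) with anti-IL-2 (MQ1-17H12, 5 µg/mL) and the CD25 blocker basiliximab (1 µg/mL). Although this dose exceeds neutralizing capacity, under dual blockade it supports survival and leaves division essentially unchanged.

From the live count N_i in generation i, we will calculate C_i = N_i/2^i. Each participant's endpoint will be the maximum across days of Σ(i × C_i)/ΣC_i, which we will correlate within pairs.

Because support for the concentrations is limited to one laboratory, a pilot will include antibodies-only wells. Acceptance requires higher late ΣC_i with supplementation, equal mean division where counts permit comparison, and a similar decline in Myc. Extra division will trigger a dose reduction.

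Any analysis of survival will also use medium-only wells, since blocking and supplying IL-2 can both conceal differences in its production.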